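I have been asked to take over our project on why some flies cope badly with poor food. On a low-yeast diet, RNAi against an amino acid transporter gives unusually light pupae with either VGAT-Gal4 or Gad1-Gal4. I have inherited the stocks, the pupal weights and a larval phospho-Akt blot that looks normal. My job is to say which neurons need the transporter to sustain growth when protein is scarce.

Pupal weight mostly reflects larval growth, so I need to know what these drivers label in larvae. The usual lines mark different populations, each only partly GABA-positive. VGAT-Gal4 also catches the insulin-producing cells (IPCs), which Gad1-Gal4 misses. My two sets of light pupae could therefore have separate causes. The blot doesn't reassure me, because IPCs seem able to alter size independently of insulin-like peptides.

I'll stain reporter crosses for Ilp2 and GABA, on low yeast, at the age when growth first lags. I'll also try Ilp2-Gal4 knockdown, since this transporter may do nothing in IPCs.

The deciding cross adds Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown. I'll weigh each sex against matched controls, with and without that addition. Complete recovery would implicate IPCs, some recovery would suggest several sites, and none would send me elsewhere. This subtraction is unproven with VGAT-Gal4, so I must confirm reporter loss in IPCs before trusting a leftover effect.

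For now, I can write only "required in Gad1-Gal4-expressing cells".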